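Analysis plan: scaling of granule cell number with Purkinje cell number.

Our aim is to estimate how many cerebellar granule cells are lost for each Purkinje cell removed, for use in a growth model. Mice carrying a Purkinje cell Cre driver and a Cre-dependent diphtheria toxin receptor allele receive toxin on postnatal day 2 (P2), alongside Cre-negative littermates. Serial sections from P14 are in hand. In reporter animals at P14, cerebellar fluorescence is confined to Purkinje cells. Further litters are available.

A population can be sensitive to toxin at dosing and show no reporter signal at the endpoint, because fluorescence can fade despite permanent recombination and killing requires little receptor. Any granule precursors killed directly would inflate our estimate. The P14 images cannot exclude this, so fitting will follow five steps.

1. We will map the reporter at P2 throughout the cerebellum, including the external granule layer, and in the nuclei that project to it. Even faint label will mark a population as a possible direct target. This map governs the rest of the analysis.

2. We will stain for dying cells and microglial accumulation in both genotypes daily from P3 to P14. Unintended death can peak five or six days after dosing and subside soon afterward. That timing comes from limited evidence on a different driver, so no days will be skipped.

3. We will count survivors in every layer within fixed-width strips and report 100 × ablated count / control count, using toxin-treated Cre-negative littermates. Specificity controls will be populations unlabeled at P2. Purkinje loss will be counted too, since labeling does not guarantee ablation.

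4. We will reproduce the Purkinje lesion without the driver, using targeted embryonic electroporation of the receptor and toxin at P2, after verifying where the construct is expressed.

5. We will separately ablate any unintended population while sparing Purkinje cells. The granule deficit will be attributed to Purkinje loss if step 4 reproduces it and this step does not.

We will then regress total granule number on total Purkinje number, estimated stereologically, with the animal as the unit. If granule precursors are themselves labeled at P2, the cross cannot separate direct killing from lost Purkinje support, and the model will take its slope from the electroporated animals only.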